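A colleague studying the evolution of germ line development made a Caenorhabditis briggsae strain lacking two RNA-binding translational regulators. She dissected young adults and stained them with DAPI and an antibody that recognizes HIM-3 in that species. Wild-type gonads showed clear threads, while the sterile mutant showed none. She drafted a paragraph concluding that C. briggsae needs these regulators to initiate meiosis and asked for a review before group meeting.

The conclusion needs evidence that does not depend on HIM-3. Deleting RNA regulators can eliminate a marker's signal and leave the underlying transition intact. In C. elegans gld-1 gls-1 mutants, germ cells enter meiosis with no detectable HIM-3, so that stain alone gives the opposite of the right answer. This is known from one allele combination and its cause is unresolved. In C. briggsae it is a possibility that she should test as follows.

1. Confirm on wild-type C. briggsae that antibodies against REC-8 and phosphorylated SUN-1 give the expected patterns. An antibody against total SUN-1 will not serve, because the protein is present before meiosis. If the phospho-antibody does not cross-react, validate another independent meiotic marker.

2. Stain mutant and wild type together with both antibodies and DAPI, at the stage equivalent to 24 hours after mid-L4. Repeat HIM-3, in a separate batch if necessary.

3. Check penetration in the mutant with a germ cell antigen such as GLH-2. Neither this nor the wild-type control shows that the mutant still makes HIM-3. C. elegans gld-3 nos-3 can illustrate a true negative, whereas gld-2 gld-1 enters too often.

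4. Starting distally, look for a boundary where nucleoplasmic REC-8 weakens markedly and crescent nuclei begin. Residual chromosomal REC-8 is expected.

5. Count the gonad as positive if nuclei beyond the boundary have envelope phospho-SUN-1, whatever HIM-3 shows. Scattered stained nuclei may be mitotic and are insufficient. Pachytene and gametes are unnecessary, because cells can start meiosis and then leave it.

6. Count it as negative if nucleoplasmic REC-8 continues throughout and meiotic shapes and markers are both absent. If REC-8 and shape suggest entry but neither marker appears, try another before deciding.

7. Report each genotype's positive fraction and the markers used.

If the independent readouts all show no entry, her paragraph stands. If they show entry, she should describe entry without detectable HIM-3, making no claim of normal axes or completed meiosis.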